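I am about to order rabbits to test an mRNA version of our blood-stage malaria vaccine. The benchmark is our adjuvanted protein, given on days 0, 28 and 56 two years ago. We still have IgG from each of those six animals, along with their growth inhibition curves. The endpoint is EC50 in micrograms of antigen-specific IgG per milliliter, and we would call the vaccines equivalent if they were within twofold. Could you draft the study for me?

Order enough rabbits to give the protein vaccine again. An identical regimen can yield antibodies two- to threefold more or less potent in another cohort, enough to overwhelm your margin. Retesting your six samples would simply remeasure the earlier cohort. The evidence is narrow and the cause unknown, and matching breed and schedule is not a proven remedy.

1. Allocate the delivery at random to mRNA, protein and negative control groups. Repeat the protein's day 0, 28 and 56 regimen. House and immunize everyone together, and bleed equally long after the final dose.

2. Estimate s, the standard deviation of log10 EC50, from your old animals. The confidence half-width is t × s × √(2/n), with Student's t and n rabbits per group. If s were 0.15, ten per group would give about 0.14 at 95% confidence, comfortably below log10(2), which is 0.30.

3. Run old and new samples together in an ELISA on the same untagged antigen, using a regression against affinity-purified specific IgG to obtain mass concentrations.

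4. Test a dilution series of purified IgG from every new rabbit, with groups balanced on each plate. Add the six old samples individually, and never pool them with the new protein group.

5. Express each well as total IgG times that rabbit's specific fraction. Read its EC50 from a four-parameter logistic fit on log concentration, giving a lower bound when inhibition stays well short of half.

6. Divide the mRNA group's geometric mean EC50 by the new protein group's. Equivalence requires the confidence interval to lie between 0.5 and 2. A nonsignificant test is insufficient.

Finally, see whether the old samples still give their old answers. If not, investigate the assay and storage. If they do, yet differ from the new protein group, you probably have a cohort or vaccine-lot effect of your own.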